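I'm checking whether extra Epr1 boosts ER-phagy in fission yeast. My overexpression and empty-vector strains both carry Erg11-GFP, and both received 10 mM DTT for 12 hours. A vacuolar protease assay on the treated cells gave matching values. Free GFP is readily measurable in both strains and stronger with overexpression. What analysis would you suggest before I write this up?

Divide free GFP by the sum of free and full-length signal in each lane, then compare your strains across independent repeats.

DTT causes trouble when it slows vacuolar digestion on just one side of a comparison, as it can when tested against nitrogen starvation. That calls for a readout independent of cleavage. Your strains had identical exposure and show matching proteolysis, so any slowing is shared and the blot comparison is sound.

Keep exposures in the linear range. A consistently higher fraction supports your conclusion that extra Epr1 increases ER-phagy under DTT.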